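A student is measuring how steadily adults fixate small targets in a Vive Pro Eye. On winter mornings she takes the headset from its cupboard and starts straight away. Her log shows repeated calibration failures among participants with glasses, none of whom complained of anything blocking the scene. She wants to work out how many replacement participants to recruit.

**1. Why can't her log tell her that yet?**

It mixes untrackable people with fixable fittings. Glasses tend to press the rubber flaps at the bottom of the headset onto its lenses, covering the infrared illuminators. The scene may remain fully visible, so an absence of complaints proves little. Cold lenses may also fog.

**2. What should she do before counting someone as lost?**

She should warm the headset until both sets of lenses stay clear during wear. Above all, she should turn the flaps down, slide the headset on without the frames dragging them back, and calibrate again. If refitting fails, she can try the person's own contacts. Support for the flap and fog remedies is informal, so she should record who still fails.

**3. Does passing make everyone's data equally good?**

No, glasses still bring larger and more variable errors. She should show head-fixed targets, drop the first half second of each, and analyze the next second. For each eye, the mean gaze-to-target angle gives accuracy, and its standard deviation gives precision.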